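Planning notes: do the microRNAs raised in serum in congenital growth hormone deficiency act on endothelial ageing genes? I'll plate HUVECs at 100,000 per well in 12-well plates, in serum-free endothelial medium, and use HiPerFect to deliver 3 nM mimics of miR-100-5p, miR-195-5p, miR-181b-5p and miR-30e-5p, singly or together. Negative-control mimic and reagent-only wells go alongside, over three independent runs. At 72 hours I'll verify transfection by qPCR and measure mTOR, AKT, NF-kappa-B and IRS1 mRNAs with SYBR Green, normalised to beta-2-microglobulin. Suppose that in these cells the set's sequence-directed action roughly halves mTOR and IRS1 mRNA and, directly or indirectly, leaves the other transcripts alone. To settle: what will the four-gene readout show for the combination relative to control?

Expected result: the combination should bring mTOR and IRS1 mRNA to roughly 0.5 of the negative-control mimic level, with AKT and NF-kappa-B staying near 1. With efficient amplification, that means a rise of about one cycle in normalised Ct for mTOR and IRS1, and no consistent shift for the other two.

Reasons: the mimics load into Argonaute and promote decay of their target transcripts, and SYBR qPCR measures the resulting steady-state levels. HUVECs divide slowly in serum-free medium, so there should be little dilution of the mimics, and 72 hours is within their usual window of activity. Beta-2-microglobulin is among the transcripts that the set leaves alone, so normalising to it preserves the twofold drop.

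Could transfection itself distort the pattern? Duplex RNA can trigger innate immune signalling, which could raise NF-kappa-B transcripts or the interferon-responsive beta-2-microglobulin, and a heavy load can compete with endogenous microRNAs for Argonaute. To change the answer, either effect would have to be substantial and differ between the combination and its control. Here the duplexes are short and the dose is low, at most 12 nM in total, so a large effect is unlikely. The negative-control mimic shares the duplex format, reagent and medium, and the reagent-only wells will show whether adding a duplex does anything by itself. I have no good reason to expect this to alter the readout.

Analysis: I'll calculate delta-delta-Ct against the negative-control mimic within each run and treat the three runs as the replicates. A one-cycle shift is well above typical technical scatter of roughly 0.2 cycles, so it should be visible in each run, although the exact fold change will vary. The single-mimic wells will indicate which microRNAs contribute most.

Prediction to record: mTOR and IRS1 down by about half, AKT and NF-kappa-B unchanged.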